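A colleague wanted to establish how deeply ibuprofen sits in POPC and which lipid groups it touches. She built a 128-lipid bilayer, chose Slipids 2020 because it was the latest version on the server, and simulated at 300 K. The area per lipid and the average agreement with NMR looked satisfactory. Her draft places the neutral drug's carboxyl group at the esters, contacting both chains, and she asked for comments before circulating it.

The validation does not yet support the conclusion. In POPC, the 2020 parameters improve headgroup and glycerol order while making the sn-1 error roughly fourfold worse and placing both esters at the same depth. Area hardly responds, and the gains and losses nearly cancel in an overall score. Contact with both chains could therefore reflect misplaced esters. I recommend the following revision.

1. Simulate drug-free bilayers with the original and 2020 parameters. Give both Verlet lists, particle-mesh Ewald, dispersion corrections and 1.4 nm for both cutoffs. The original tolerates 1.2 nm, but expect 1.0 nm to inflate the area slightly.

2. Compute S = ⟨3cos²θ − 1⟩/2 hydrogen by hydrogen, θ being the angle from the C–H bond to the bilayer normal. Tabulate mean absolute deviations from NMR for sn-1, for sn-2, and for the headgroup with glycerol.

3. Examine C2 and C3. Hydrogens on one carbon count as split when they differ by more than 0.02, and the update does this spuriously in sn-1. Neither version gets the top of sn-2 quite right.

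4. Most importantly, plot the two ester densities and calculate |z(sn-2)| − |z(sn-1)| from their mean distances to the center. It should exceed zero by more than its block-averaged uncertainty. Coinciding profiles suggest faulty backbone conformations. Check that the sn-1 terminal methyl lies deeper too.

5. Compare head-to-head and Luzzati thicknesses with experimental values interpolated to 300 K. Measure the latter between the points where water reaches half its bulk density.

6. Select the version that best represents what ibuprofen touches. This will probably be the original, in which case the draft should acknowledge uncertain glycerol contacts.

The basis for this advice is narrow: the ester offset is reasoned from structure, and consequences for solutes have not been established. She should run ibuprofen under both versions and see whether the shared contact survives.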